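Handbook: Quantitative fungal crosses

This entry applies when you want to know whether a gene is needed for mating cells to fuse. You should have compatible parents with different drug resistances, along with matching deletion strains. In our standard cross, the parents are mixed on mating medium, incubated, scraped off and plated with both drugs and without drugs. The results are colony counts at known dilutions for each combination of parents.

Selected colonies reflect fusion multiplied by outgrowth. Step 5 separates the two and must accompany any claim about fusion.

1. Find out when nuclei merge. Mark each parent's nuclei with its own color and examine young fusion products. Accept only a nucleus containing both colors, since unisexual growth also yields monokaryons. Where karyogamy is early, blocking it can limit growth even if the fungus can form dikaryons.

2. Allow for sparse plates. For karyogamy mutants in such strains, provisionally expect a quarter to a third of normal counts. Add platings with three to four times more cells, and refine them with trial dilutions.

3. Set up wild-type, one-mutant and two-mutant crosses on the same day. A healthy partner may provide no rescue. In Cryptococcus deneoformans, deleting KAR5 on one side is about as costly as deleting it on both.

4. Work out recovery. Correct for dilution, divide double-resistant colonies by nonselective colonies, and divide the mutant result by the wild-type result. Call this R.

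5. Score fusion without requiring growth. With one parent fluorescent, examine about 100 pairs connected by conjugation tubes at 24 hours. The proportion glowing in both cells, divided by the wild-type proportion, is F.

6. Read R and F together. Low F means that fusion itself is impaired, as when both parents lack PRM1. Low R with normal F, the kar5 pattern in C. deneoformans, points to a later loss. R/F approximates relative outgrowth if the crosses form pairs equally often.

7. Test that explanation. Look for accumulated products with separate nuclei and, if possible, follow them individually. A mismatch between assays only implies arrest or death, and Kar5 may have additional roles.

These expectations come from two species and few backgrounds. In C. neoformans, which delays karyogamy until the basidium, KAR5 loss leaves counts intact. Do not extend the ratios to solo unisexual development, which largely proceeds without KAR5 or PRM1.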